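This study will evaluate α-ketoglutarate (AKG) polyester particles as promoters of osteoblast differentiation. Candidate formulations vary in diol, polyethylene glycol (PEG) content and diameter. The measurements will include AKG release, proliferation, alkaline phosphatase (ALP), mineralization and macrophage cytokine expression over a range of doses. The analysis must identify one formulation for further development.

Diol identity will be the primary factor, and results will never be pooled across diols, because their effects can have opposite signs. Ranking by release duration would probably favor 1,10-decanediol, whose particles can inhibit differentiation and intensify inflammation. Our prespecified lead is therefore the better-tolerated 1,8-octanediol polyester, made from equimolar monomers under vacuum at 120 °C for 36 hours.

A candidate will qualify only if its ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. Cytokines will be analyzed separately with and without lipopolysaccharide, and amplification will count against selection. Suppression of inflammation is not expected.

Maximum diol exposure in mM will be calculated as dose in µg/mL divided by repeat-unit mass, which is 256 for octanediol and 284 for decanediol. A value below the free diol's toxic threshold will not establish tolerability, since engulfment may concentrate exposure.

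Among qualifying candidates, each size will be compared at its own best dose. We expect smaller and PEG-containing particles to perform better. Prior evidence is narrow, so our own cell responses will decide.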